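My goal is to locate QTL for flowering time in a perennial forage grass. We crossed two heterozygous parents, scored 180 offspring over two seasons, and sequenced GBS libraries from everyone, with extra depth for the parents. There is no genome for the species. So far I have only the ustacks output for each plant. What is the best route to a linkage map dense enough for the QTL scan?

Map density depends first on the reference you build. Going through cstacks risks an unreported loss of most shared tags, and deep libraries like your parents' are the most exposed.

Gather all consensus sequences into an artificial FASTQ with identical high qualities, naming each by individual and locus. Cluster it in ustacks using `-m 1`, as each sequence is already a locus, with `-M 2 -N 4` initially. Keep tags seen in half the family.

Then compare all retained tags by blastn and leave just one from each set reaching 98% identity. Your map relies on heterozygous sites in the parents, and those disappear when two alleles serve as separate references.

Align with Bowtie 2, call with GATK, and set genotypes below roughly eight reads to missing. Tags heterozygous in nearly all offspring may be merged paralogs, which call for stricter clustering. Because validation is sparse and used older versions, confirm that your reference includes almost every shared tag that cstacks finds. You can then check segregation, form linkage groups, order the markers and scan for flowering-time QTL.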